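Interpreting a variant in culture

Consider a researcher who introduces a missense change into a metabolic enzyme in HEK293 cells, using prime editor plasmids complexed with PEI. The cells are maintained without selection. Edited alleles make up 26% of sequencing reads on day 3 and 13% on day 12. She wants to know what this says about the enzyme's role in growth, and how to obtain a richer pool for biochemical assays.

These readings cannot establish a growth defect. Even a neutral, permanent edit can become rarer after about 72 hours, probably because the cells that were edited also bore the heaviest burden of PEI and DNA. Slipping one doubling behind is enough to nearly halve a small fraction.

That explanation is unproven, and this variant might carry a real cost, so separate the two. Sort single cells, allow full recovery, and genotype them. Pool several edited clones and mix them 1:1 with unedited clones and, separately, with parental cells. Sequence every third day for twelve days. Constant proportions point to delivery, whereas continued depletion suggests a fitness effect.

For a richer pool, try less toxic reagents and judge them by late yield. If that is insufficient, integrate editor and guide on a piggyBac transposon under continuous puromycin selection. Use a CAG promoter, because the customary CMV promoter can perform poorly once integrated. Should editing remain low after a week of selection, confirm that the editor is expressed before designing another guide.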